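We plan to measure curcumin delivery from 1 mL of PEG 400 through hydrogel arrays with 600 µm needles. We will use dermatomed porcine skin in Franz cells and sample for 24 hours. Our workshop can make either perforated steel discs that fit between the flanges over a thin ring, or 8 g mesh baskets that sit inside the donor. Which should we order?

The choice matters because your assembly is put together in air and used under liquid. Parts that seem well seated at the bench can separate on immersion, and the experiment carries on without them. Fresh molybdenum disulfide coatings can float off filter membranes in water like this, probably because they never made close contact with the support.

For you, the vulnerable joint is between needles and skin. The hydrogel barely swells in PEG 400 and relies on tissue water, so an array that rises delivers nothing. Baskets let this happen in some cells, which would drag down your mean and make curcumin look less deliverable than it is.

Order the discs, because a clamped grid keeps most arrays inserted while letting liquid reach the backing. Start with steel 28 mm across and 0.5 mm thick, with about 60 mm² open centrally. Make the ring 0.5 mm thick, and pilot it against your backing's swelling. Insert the array, add the disc, clamp the stack, and fill last.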